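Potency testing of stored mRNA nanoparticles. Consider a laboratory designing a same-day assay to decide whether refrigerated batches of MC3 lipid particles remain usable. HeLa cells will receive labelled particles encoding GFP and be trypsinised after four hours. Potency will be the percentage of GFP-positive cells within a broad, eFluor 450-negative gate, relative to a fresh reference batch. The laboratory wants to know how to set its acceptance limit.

A meaningful limit requires a sound denominator. Such treatment yields membrane-damaged cells with low forward scatter, nearly normal uptake and essentially no four-hour GFP. Because eFluor 450 misses roughly half, differences in damage between batches can masquerade as differences in live-cell potency.

For reference and stored batches at each dose, compare scatter with untreated cells and back-gate particle-positive, GFP-negative "live" events. Stain parallel aliquots with propidium iodide and Annexin V, which together identify the whole damaged population. Calculate potency among stain-negative, main-population cells, and set separate acceptance limits for potency and damage.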